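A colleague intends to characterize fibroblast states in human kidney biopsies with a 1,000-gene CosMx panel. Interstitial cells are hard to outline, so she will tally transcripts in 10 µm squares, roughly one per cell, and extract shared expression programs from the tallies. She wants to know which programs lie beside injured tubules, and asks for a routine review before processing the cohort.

The programs extracted from binned transcripts can change with the size of the bin. In mouse brain measured with a few hundred genes, independent component analysis (ICA) can return many more single-gene components at 10 µm than at 40 µm. That would matter here, because one collagen gene alone hardly defines a fibroblast state.

Whether kidney shares the problem is an open question. Bins of 24 µm can recover stromal and immune signatures in lung tumors with a panel of her size, and 10 µm is workable in whole-transcriptome Slide-seqV2 data from mouse hippocampus. Her plan therefore needs a pilot on one representative section.

She should first list the scattered populations she expects, such as fibroblasts, macrophages and endothelial cells, with several markers for each. She should then bin the section at 10, 20 and 40 µm and treat all three versions alike. Bins holding fewer than five transcripts are dropped, all genes are normalized with sctransform, and FastICA is run for 100 components. Each component is flipped if necessary so that its most extreme weight is positive, and is kept if its kurtosis exceeds 3. She then labels components from their genes and maps, sets aside those she cannot interpret, and clusters the bins on the remainder.

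At each width, she should list contributors, meaning genes with an absolute loading z-score of 3 or more, and count the components that have just one. A low count does not establish that cell types are better recovered. The deciding questions are whether her listed populations keep several markers that belong together, and whether the clusters read as kidney compartments.

Her question needs fine detail, since wide squares blend interstitium with adjacent tubules. She should keep 10 µm if it passes both tests, and otherwise process the cohort at the narrowest width that does.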